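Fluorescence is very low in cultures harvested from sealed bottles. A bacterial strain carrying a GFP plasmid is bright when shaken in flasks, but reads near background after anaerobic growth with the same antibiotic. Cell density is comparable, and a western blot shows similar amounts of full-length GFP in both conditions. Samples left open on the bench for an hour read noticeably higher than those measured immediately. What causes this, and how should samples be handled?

GFP needs molecular oxygen to form its chromophore. Your anaerobic cells make the protein, as the western shows, but it stays dark until exposed to air, which explains the rise on the bench. Give every sample the same deliberate maturation step before reading:

- Wash the cells and resuspend them in PBS at about pH 7.4. This also removes fermentation acids, which can dim GFP.
- Block new protein synthesis with chloramphenicol at about 100 µg/ml, or another translation inhibitor if the strain is resistant. Add it at harvest and include it in the buffer.
- Shake a shallow volume in the dark at room temperature to 30 °C. One to two hours is often enough, although slow-maturing variants need longer.
- On the first run, read every 15 minutes until the signal plateaus, then use that time throughout.

Treat the aerobic cultures and a control without GFP identically, and normalise to the OD of the final suspension. Samples can wait on ice until you are ready to start them together.

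If the plateau stays well below the aerobic value, blot the soluble and insoluble fractions, since misfolded GFP also runs at full length. For measurements during anaerobic growth, use an oxygen-independent reporter such as FAST with its added fluorogen, or the dimmer iLOV, which needs no added dye.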